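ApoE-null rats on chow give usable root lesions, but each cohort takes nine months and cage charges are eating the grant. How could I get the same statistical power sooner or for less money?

Your best bet is a cholate-free Western diet, if your line tolerates it, combined with more precise lesion measurement.

1. Pilot about 21% fat and 0.15 to 0.2% cholesterol by weight from eight weeks old. Examine four rats each after 12 and 20 weeks against your archived chow roots, since acceleration varies between lines. Avoid Paigen diets with similar fat, 1.25% cholesterol and 0.5% cholate, which can kill a whole knockout cohort within two weeks, apparently through pulmonary edema. Tolerance varies between labs and fat itself may be responsible, so confirm survival on the Western diet before switching the rest, even gradually. Check breathing twice daily and lipids at baseline, day five and weekly. Withdraw the diet if lipids keep soaring, and euthanize rats with labored breathing.
2. Reduce variance by averaging six to ten sections at fixed distances from the valve, scored blind, and adjusting for baseline cholesterol and sex. A 20% lower standard deviation means about 36% fewer rats, and you can test the gain on existing material.
3. Fill cages to the permitted occupancy, share concurrent controls between treatments, and breed homozygotes and use both sexes. Spread treatments across cages so that cage effects don't erode power.
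4. Compare total cost using each design's coefficient of variation. Halving the duration saves nothing if variability rises by about 40%, because you then need twice the animals.

If the diet disappoints, stay on chow with the other savings. Partial carotid ligation plus a tolerated Western diet can give lesions sooner, but tests flow-driven disease at another site. If the question doesn't require rats, ApoE-null mice give solid root lesions after 8 to 12 weeks of Western diet for much less.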